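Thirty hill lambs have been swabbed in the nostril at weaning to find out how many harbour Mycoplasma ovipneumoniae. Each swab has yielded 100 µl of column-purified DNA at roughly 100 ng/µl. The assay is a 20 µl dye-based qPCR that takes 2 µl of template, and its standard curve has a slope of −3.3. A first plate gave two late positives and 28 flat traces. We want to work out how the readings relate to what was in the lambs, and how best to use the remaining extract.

A swab delivers both target and material that can hinder amplification, and a column does not reliably separate them. For N target copies in a neat well, write

Cq(neat) = a − s log10(N) + D,

where a is the standard curve's intercept, s is its slope magnitude, and D is the delay from inhibition. A large D leaves the trace flat. Diluting tenfold reduces the target and leaves a smaller delay, d:

Cq(1:10) = a − s log10(N) + s + d.

Subtraction gives

ΔCq = Cq(1:10) − Cq(neat) = s − (D − d).

An uninhibited extract therefore gives about 3.3, and a clearly lower value signals inhibition. Once the relief exceeds 3.3 cycles, the diluted well comes up first. Nasal extracts can be so inhibitory that dilution uncovers several times as many positives.

The procedure follows from these equations.

1. Note the total DNA. About 200 ng per reaction, as here, suggests caution, but it is neither a validated threshold nor a proven cause.
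2. Assay all thirty extracts neat and at 1:10, because a flat trace could mean either no target or a large D. Accept either well if its melt peak is correct.
3. Calculate ΔCq wherever possible. It is undefined for the most inhibited samples, so pick the working dilution by comparing dilution-only with neat-only detections.
4. In inhibited samples, estimate N as ten times the diluted result. This assumes d is zero, which a spike or further dilution should verify.
5. Verify a subset, negatives included, by sequencing conventional 16S or nested rpoB products. Relatives of the organism can produce misleading 16S bands.

Finally, N depends on sampling. Nasal swabs can miss most carriers even after dilution, so they measure shedding. Nasopharyngeal swabs raise N and lower D. Advance a long swab ventromedially, about as far as the inner corner of the eye.

The likely gain rests on sparse evidence. If ΔCq matches s and no lamb is rescued, use neat extract.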